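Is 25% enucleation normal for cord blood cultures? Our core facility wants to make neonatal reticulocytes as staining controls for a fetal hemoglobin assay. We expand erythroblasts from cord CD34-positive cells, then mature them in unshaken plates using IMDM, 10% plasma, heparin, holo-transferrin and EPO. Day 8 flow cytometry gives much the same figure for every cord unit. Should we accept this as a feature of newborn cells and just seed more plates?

Every one of your units was matured in IMDM, so you cannot yet separate the cells' behavior from the medium's effect. IMDM supplies nutrients and salts at levels different from blood, and 10% plasma does not overcome the limit it can impose. Human plasma-like medium (HPLM) can approximately double enucleation at day 8 and produce more cells.

HPLM does support cord blood and CD34-derived erythroblasts. However, the evidence for its advantage is thin and comes from adult cells, so measure the gain in yours.

Take at least three cord units and plate each in both bases, with identical density, supplements and feeding. Use 3 U/mL EPO, 500 µg/mL holo-transferrin and 2% human serum. Enucleation declines with less serum, even though cells still grow at 1%. You need neither insulin nor heparin with serum, but keep heparin at 4 U/mL if you stay with 10% plasma, or the medium may clot.

Should your controls need to be serum-free, supply cholesterol another way, since viable numbers otherwise decline within three days. Add either 10 µg/mL low-density lipoprotein or 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin to the HPLM, and allow for a slightly smaller harvest.

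Replace the medium on days 3 and 6. The cells require EPO for just the first three days, and serum and transferrin through day 6. Collect at about day 8, when numbers have leveled off.

Gate enucleated cells as CD235a-positive and DRAQ5-negative, and check their appearance on cytospins. Keep extruded nuclei, smaller than roughly 7 µm, out of your viable count. Then calculate viable count × enucleated fraction ÷ cells seeded, and use that yield to select your medium, collection day and number of plates.

Until then, record the result as "25% on day 8 in IMDM, likely limited by the base." It is not an established ceiling for newborn cells, or for longer IMDM cultures.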